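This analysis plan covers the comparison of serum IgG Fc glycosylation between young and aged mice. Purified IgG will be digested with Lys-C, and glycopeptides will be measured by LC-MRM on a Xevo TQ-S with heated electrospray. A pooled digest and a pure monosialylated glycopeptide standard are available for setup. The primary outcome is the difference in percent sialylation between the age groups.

Before running samples, we will quantify in-source sialic acid loss from the standard as F = D/(D + P), with P the intact area and D the coeluting desialylated area. Desolvation temperature, desolvation gas flow and capillary voltage will be varied factorially around replicated runs at 400 °C, 400 L/h and 3 kV. We will adopt conditions giving minimal F and sufficient signal. Unchanged ratios across cone voltages will not count as evidence of intact ions, because heat and gas can drive the loss regardless. Since this behavior is unconfirmed for our peptides, cone and offset will also be screened.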